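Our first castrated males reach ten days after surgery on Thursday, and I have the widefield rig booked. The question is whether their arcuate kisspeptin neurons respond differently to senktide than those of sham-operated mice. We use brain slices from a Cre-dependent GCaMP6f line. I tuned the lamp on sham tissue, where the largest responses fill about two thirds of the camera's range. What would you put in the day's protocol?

Make Thursday a pilot of both groups at your strongest senktide concentration, because that remaining third of the range is unlikely to be enough. Castration can raise resting fluorescence in these cells severalfold, even when indicator protein looks unchanged and spontaneous events are no more frequent. Stimulation could then hit the camera's ceiling and understate the castrated response.

Start the castrated slices at much lower illumination. If sham signals become too noisy at that level, keep gain and exposure identical and set the lamp separately to give matching baseline histograms. Aim initially for a 90th-percentile pixel value under about 30% of full scale, then verify that no cell clips at its peak and that bleaching is similar. The size of the brightening is poorly established, so trust your own readings.

Measure and record delivered power for each slice. You can then approximate relative brightness as (fluorescence − camera offset)/(power × exposure). Express responses as (F − F0)/F0, bearing in mind that a higher resting level, F0, makes equal absolute rises look smaller.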